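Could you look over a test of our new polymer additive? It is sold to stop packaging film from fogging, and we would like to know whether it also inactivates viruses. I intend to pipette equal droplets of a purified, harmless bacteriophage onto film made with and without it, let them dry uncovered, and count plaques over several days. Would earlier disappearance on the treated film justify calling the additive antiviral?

That result alone would not justify it. Antifog additives make water spread, leaving fewer phage on each square millimetre. On plain glass, purified influenza virus spread over tenfold the area stays detectable about a fifth as long. Thinner coverage probably shortens your phage's survival too.

1. Photograph droplets on both films next to a scale, measure their footprints and time their drying.
2. Work out each density as concentration × droplet volume / footprint.
3. Keep your equal droplets, and add a second set with one target density for both films. Prepare each suspension at target density × footprint / droplet volume.
4. Elute some pieces as soon as they are dry to compare the fraction recovered, then follow the others to a shared detection limit.

If the difference disappears in the adjusted set, report it as an effect of spreading. If it persists with equal recovery, it points to drying or to the film itself, since changing concentration leaves drying times unequal. Hold off on the antiviral claim and run both sets first.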